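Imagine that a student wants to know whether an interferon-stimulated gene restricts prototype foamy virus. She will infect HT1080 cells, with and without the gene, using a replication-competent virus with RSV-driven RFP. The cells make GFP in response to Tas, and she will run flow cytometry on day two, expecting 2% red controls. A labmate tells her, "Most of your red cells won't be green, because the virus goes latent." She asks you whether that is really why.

Her labmate has the observation right: roughly nine red cells in ten will lack GFP. Latency, however, is only a possibility. The proviruses could be silent or defective, or the cassette could weaken or postpone Tas expression, and she would have to show reactivation to call them latent.

She can test her gene without settling that. What matters is measuring two things, the RFP titer and the proportion of red cells that are green. With the RSV marker, restriction can show mostly in the proportion, so titer alone could make a strong factor look weak. With RFP linked to Tas, most red cells are green, and that same restriction shows in titer.

Now, how many cells? Divide the double positives she wants by the red fraction times the green proportion, using pilot values if she has them. Otherwise, 300 events takes 300/(0.02 × 0.1), or 150,000 control cells. For strong restriction she should assume 0.01, giving 1.5 million, and triple that if red cells fall threefold. She should then judge the gene on both fold changes together.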